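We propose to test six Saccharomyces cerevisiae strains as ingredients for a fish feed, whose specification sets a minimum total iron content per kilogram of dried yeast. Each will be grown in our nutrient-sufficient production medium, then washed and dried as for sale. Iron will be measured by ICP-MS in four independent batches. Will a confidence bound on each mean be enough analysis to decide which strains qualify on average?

This relies on the level of a nutrient that cells may hold steady even when their machinery for acquiring it is faulty. Indeed, yeast lacking high-affinity uptake can have ordinary iron and stand out only by high molybdenum. One of your six might be such a strain.

That causes an error only when content is taken as evidence about transport. Your specification concerns content itself, and a kilogram of yeast contains the measured amount however the cells obtained it.

The analysis is sufficient. Calculate a one-sided 95% lower bound for each strain, treating batches as the replicates, and accept those whose bound exceeds the minimum.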